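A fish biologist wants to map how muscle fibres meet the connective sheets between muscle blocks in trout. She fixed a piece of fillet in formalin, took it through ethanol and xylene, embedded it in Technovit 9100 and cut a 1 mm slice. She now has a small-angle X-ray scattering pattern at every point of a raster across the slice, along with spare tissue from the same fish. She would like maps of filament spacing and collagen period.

**Question 1. Which reflections should she expect, and where?**

She should expect broadened myofibril (1,0) and (1,1) peaks at about 1.4 times their native q, because this preparation shrinks the lattice by roughly 30%. Windows at native positions would miss them. The collagen D-period peaks may be gone entirely, for reasons that are unknown.

Collagen's toughness is no guide to survival, and neither is the effect of ethanol alone, which removes muscle peaks while leaving altered collagen peaks. Expectations must come from the complete protocol.

**Question 2. How should she obtain the filament map?**

She should first measure unprocessed tissue from that fish, since even this can lack muscle peaks, and a piece withdrawn just before embedding, to locate any loss. The evidence for these expectations is thin and comes from cattle, so she should also confirm the signal in a small region at her own thickness.

She then divides the reference positions by 0.7. Native peaks near 0.17 and 0.30 nm⁻¹ would suggest starts near 0.25 and 0.43 nm⁻¹. After refining these on summed equatorial sectors, she fits two Gaussians plus background per pixel, with generous position and width bounds. The positions should have a ratio near √3, and the scattering should lie perpendicular to the fibres. She reports d = 2π/q as a spacing altered by processing.

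**Question 3. Can she also map the collagen period?**

She can do so only if summed meridional profiles show peaks at q = 2πn/D, with D near 64–67 nm. In that case she fits orders five and six, because the third can overlap muscle peaks, and reads a raised sixth-to-fifth intensity ratio as a hint of dehydration. Otherwise, she cannot use collagen peaks to outline the sheets or conclude that they lack collagen. She should measure the period in a piece treated with formalin alone.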